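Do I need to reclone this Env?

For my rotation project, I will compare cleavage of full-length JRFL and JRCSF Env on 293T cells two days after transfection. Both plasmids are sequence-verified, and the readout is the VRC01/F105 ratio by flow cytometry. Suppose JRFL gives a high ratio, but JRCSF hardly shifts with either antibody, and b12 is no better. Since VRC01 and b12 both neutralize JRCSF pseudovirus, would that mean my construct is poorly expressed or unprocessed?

No, that pattern is expected of JRCSF on transfected 293T cells. It expresses well and behaves as efficiently cleaved, yet those two CD4-binding-site antibodies barely stain it. They do neutralize its pseudovirus, though less potently than JRFL's, but neutralization does not guarantee staining. With F105 also near background, your ratio cannot answer the question.

Stain both Envs side by side with 2G12, PGT151, F105 and VRC01. Use 2G12, which binds outside the CD4 binding site, as your measure of expression. Compare PGT151 with it, and make a separate comparison for F105. If JRCSF matches JRFL for 2G12 and PGT151 while F105 stays low, you have indirect support for cleavage despite the faint VRC01 signal. Read the levels carefully, because blocking JRCSF cleavage only halves PGT151 binding and roughly doubles non-neutralizing binding.

If you later need it to stain with VRC01 or b12, replace asparagine 197 with aspartate, which restores binding and leaves expression similar. For this project, keep your plasmid and run the four stains.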